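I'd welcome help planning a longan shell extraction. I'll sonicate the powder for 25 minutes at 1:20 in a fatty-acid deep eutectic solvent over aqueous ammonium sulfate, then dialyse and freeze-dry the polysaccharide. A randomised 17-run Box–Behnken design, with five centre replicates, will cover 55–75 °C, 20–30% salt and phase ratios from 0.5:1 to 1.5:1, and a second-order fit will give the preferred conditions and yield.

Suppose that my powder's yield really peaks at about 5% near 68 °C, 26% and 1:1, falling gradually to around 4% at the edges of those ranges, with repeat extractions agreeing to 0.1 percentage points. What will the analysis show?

The design provides twelve edge-midpoint runs and five centre runs to estimate ten coefficients, leaving three degrees of freedom for lack of fit and four for pure error. In coded units, the true peak lies at about +0.3 for temperature, +0.2 for salt and zero for phase ratio, comfortably inside the region and close to its best-measured point.

The main concern is that a quadratic might misrepresent the surface and promise an unattainable yield. That would require a sharp ridge, a cliff or strong asymmetry between the sampled levels. A gradual decline from 5% to around 4% is the kind of surface a quadratic approximates well. Mild asymmetry could displace the fitted optimum by a degree or two, but the top is flat enough that this would cost only hundredths of a percentage point to about a tenth.

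Noise could also obscure the curvature, but the one-point fall is about ten times the repeat error. Taking 0.1 as the standard deviation, each squared coefficient has a standard error of roughly 0.05, against a likely magnitude of roughly 0.3–0.6. The predicted yield near the centre likewise has a standard error of only about 0.05 percentage points.

The analysis should therefore show a significant second-order model with negative squared terms and an interior maximum near 68 °C, 26% salt and 1:1, predicting about 4.9–5.1%. As rough estimates, the optimum should fall within 2 °C, one percentage point of salt and 0.1 in phase ratio of the true values, with R² around 0.95 or better and probably no significant lack of fit. The linear phase-ratio term may be insignificant simply because its optimum is at the centre. Confirmation extractions should give about 5%, within roughly 0.1–0.2 percentage points of the prediction.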